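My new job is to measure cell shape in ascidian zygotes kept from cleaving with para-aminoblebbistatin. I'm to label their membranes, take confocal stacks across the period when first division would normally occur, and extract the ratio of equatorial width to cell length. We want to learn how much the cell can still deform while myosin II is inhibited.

Those ratios only answer the question if inhibition lasts through the scanning. Having drug in the dish doesn't guarantee it. Purple urchin embryos arrested with it begin to constrict, and can divide, when given 5–7 minutes of intense white fiber-optic light. That hasn't been established for lasers or ascidians, so I need my own check.

I'll keep the treated batch dark and draw two samples, one for the full stack series and one to remain unlit. Both stay at the same temperature, and I'll watch for heating during acquisition. When solvent-treated siblings have cleaved, I'll score the two side by side. Only deep furrowing or division will count as escape, since mild deformation occurs in blocked urchin embryos too.

Should both escape, I'll revisit concentration, dissolution and timing. Should only the scanned sample escape, I'll measure shapes in previously unexposed aliquots while finding out, by the same comparison, whether less light and heat helps. I'll collect continuous shape traces only with a scan protocol that leaves both samples arrested.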